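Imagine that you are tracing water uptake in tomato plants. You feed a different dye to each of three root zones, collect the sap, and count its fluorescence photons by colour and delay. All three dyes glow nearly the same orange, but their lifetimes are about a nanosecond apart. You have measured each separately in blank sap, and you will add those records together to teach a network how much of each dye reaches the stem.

Make the network read the decay rates. Build your sums first, discard one fixed set of faint, noisy wavelengths, and then divide each surviving curve by its own peak, so that all start near one. Do likewise for the sap. If you scale the entire record at once, the network can latch onto tiny colour differences, and any spectral mismatch in real sap becomes a false change in composition. Simulated tests will still look excellent. This approach has had little testing, so spike sap with known proportions and try both scalings yourself.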